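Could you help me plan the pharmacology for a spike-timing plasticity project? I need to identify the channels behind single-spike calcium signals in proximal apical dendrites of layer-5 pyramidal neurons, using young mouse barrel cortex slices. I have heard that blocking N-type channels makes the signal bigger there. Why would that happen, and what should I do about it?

N-type block removes activation of BK potassium channels, so the spike widens and calcium climbs by about a quarter. The extra probably comes from longer influx through other channels. Subtraction therefore hides the N-type contribution. Watch T-type block too, since ML218 with NNC 55-0396 cuts spike height along with calcium.

Not every lab's preparation behaves this way. Measure the spike's height and width on your imaged stretch of dendrite, before and after each blocker and vehicle. Reserve approximate shares for selective blockers that lower calcium without reshaping the spike, and give drug-sensitive fractions for the rest.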